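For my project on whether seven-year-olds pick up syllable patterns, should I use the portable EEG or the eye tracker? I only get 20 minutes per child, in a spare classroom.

I would use the portable EEG, provided it takes about five minutes to fit and records accurate sound markers. It can track learning while children simply listen.

Play six to eight minutes of continuous three-syllable words at 300 ms per syllable, then look for phase locking at the word rate, 1.1 Hz, growing over time. The 3.3 Hz syllable response confirms that the recording works. Use a silent cartoon to limit fidgeting, run on batteries, and pilot in that classroom with a stopwatch.

Choose the eye tracker if fitting takes nearer ten minutes, or if your syllables can predict where a picture appears, since anticipatory looks are easy to measure. Pupil size is a weaker option unless you can control the daylight.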